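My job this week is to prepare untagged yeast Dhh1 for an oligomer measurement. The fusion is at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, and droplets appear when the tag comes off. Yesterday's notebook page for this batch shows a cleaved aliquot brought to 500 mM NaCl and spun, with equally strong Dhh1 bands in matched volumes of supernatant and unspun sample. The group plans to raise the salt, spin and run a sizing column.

Before spinning a cloudy sample, I need to know whether the protein will end up in the pellet. That happens when condensates resist salt, as those of Edc3 and Pat1 do. They also form below 1 µM, so a little dilution does not rescue them, and I would screen arginine within the first hour, before ageing made them harder to dissolve.

Yesterday's gel settles the matter here. The supernatant band divided by the unspun band is about one, so 500 mM NaCl keeps essentially all of this batch in solution. That fits the known salt sensitivity of Dhh1 condensates. I have no reason to introduce arginine, and I will follow the group's plan.

1. I will equilibrate the sizing column in 25 mM HEPES pH 7.5, 500 mM NaCl and 0.5 mM TCEP, so that it is ready when cleavage ends.
2. I will cleave as much fusion as I need, using the same protein concentration and incubation time as yesterday, and keep the remainder tagged.
3. I will bring the reaction to 500 mM NaCl, allowing for the 150 mM already present. With a 5 M stock, that means about 78 µL per millilitre of reaction.
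4. I will glance at a drop under the microscope, save an unspun sample and centrifuge the rest. Equal volumes from before and after the spin will go on my routine gel.
5. I will load the supernatant and pool the Dhh1 fractions, keeping the salt at 500 mM because lowering it could bring the droplets back. The other fractions stay on ice until I have seen the gel.
6. I will measure today, diluting just before acquisition and matching the buffer in the blank and calibrants.

I will inspect the mass distribution for aggregates as usual and report the salt concentration with the oligomeric state.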